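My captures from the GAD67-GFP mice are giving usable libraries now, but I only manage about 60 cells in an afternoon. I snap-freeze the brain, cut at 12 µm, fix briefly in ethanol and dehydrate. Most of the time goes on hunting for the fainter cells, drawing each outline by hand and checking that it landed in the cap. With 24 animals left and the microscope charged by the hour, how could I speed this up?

Your biggest gain is probably making the cells easier to see, then batching the cutting. Freezing and thawing damage membranes and let soluble GFP leak out, so many faint cells probably started out bright.

1. Try embedding one brain fresh in OCT and then freezing it, since snap-freezing before embedding can worsen reporter loss. Barely warm sections onto precooled slides and keep them frozen, with no air-drying, until a rapid pass through 70%, 95% and 100% ethanol and xylene. Then keep them dry and dark. You can try this slide handling on brains already frozen too. Retention varies between labs, and GFP diffuses more than tdTomato, so compare distinct somata per field with your current method.
2. Take a quick tiled image and mark all targets before cutting, which also limits bleaching. Longer camera exposure and 2 × 2 binning help with dim cells.
3. Replace hand outlines with a fixed circle, about 15 to 20 µm across, then cut the list in one run. You'll collect slightly more neuropil. Automatic detection is worth trying if your system has it.
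4. Calibrate the laser and confirm collection on the first ten cells, then inspect only at the end of each slide. Take 10 to 20% extra to cover losses.
5. Prepare sections and tubes before the clock starts, and dehydrate each slide just before use.
6. Test whether you need so many cells by comparing libraries from pools of 20 and 60.

If hunting still dominates, try a spare animal perfused with 2 to 4% paraformaldehyde, briefly postfixed and cryoprotected in sucrose. That retains GFP far better, but needs crosslink reversal and a library method for fragmented RNA. I'd only switch if your finished samples are pilots, since the two preparations won't be directly comparable. For large numbers, sorting cells from fresh tissue is faster, though you lose position and add dissociation stress.

Avoid simply taking the brightest cells, as that may favour particular interneuron subtypes. Time one afternoon with the first five changes, check that library quality holds, and then fix the protocol for all 24 animals, mixing experimental groups across sessions.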